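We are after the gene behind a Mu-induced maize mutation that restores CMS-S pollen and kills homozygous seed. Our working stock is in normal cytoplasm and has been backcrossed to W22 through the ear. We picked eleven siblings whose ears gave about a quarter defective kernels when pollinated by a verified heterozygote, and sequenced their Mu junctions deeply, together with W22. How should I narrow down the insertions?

In CMS-S maize, a pollen grain works only if it carries a restorer, so crosses through that pollen select new restoring mutations at many loci. When relatives from such crosses are chosen for fertility, a few may lack the original mutation, and a candidate list has to tolerate absences.

Your stock, however, has normal cytoplasm and was propagated through the female, so nothing favored new restorers. You also chose each plant by its failure to complement the known mutation, which a mutation elsewhere would not ordinarily mimic. All eleven should carry the same allele, and the usual strict intersection is appropriate.

1. Check that every library has good coverage and recovers the junctions expected from the W22 background. Treat a poorly covered site as unknown until PCR settles it.

2. Subtract the W22 insertions and keep those present in all eleven plants. An unlinked insertion heterozygous only in the mother passes with probability (1/2)^11, or about one in two thousand. Relaxing the rule would mainly add irrelevant sites.

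3. Design a junction PCR for each survivor and genotype a larger family, classifying the plants by the same kernel test. The causal insertion should occur in every carrier and in none of the noncarriers. If a mismatch holds up after you check the sample and the ear, count it against that candidate.

4. Expect several survivors to lie on one chromosome, since even physically distant insertions can travel together where recombination is low. Find plants with crossovers between them and see which insertion stays with the defective kernels.

5. Obtain independent alleles of the best gene, preferably with insertions in coding exons. Confirm that they fail to complement the seed defect and give about 50% starch-filled pollen when heterozygous in S cytoplasm. A 5′ untranslated region insertion with no phenotype would settle nothing, because the gene may still work.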